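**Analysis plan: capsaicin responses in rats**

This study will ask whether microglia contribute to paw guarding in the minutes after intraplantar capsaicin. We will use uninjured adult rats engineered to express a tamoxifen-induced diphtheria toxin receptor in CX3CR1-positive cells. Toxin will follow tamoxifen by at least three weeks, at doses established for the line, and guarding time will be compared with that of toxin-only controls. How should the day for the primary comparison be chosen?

The test day will be fixed from pilot cell counts in spinal cord, dorsal root ganglia (DRG) and skin. In mice with this genetic system, toxin can deplete DRG macrophages even after a three-week wait, so testing within two days risks confounding their loss with that of microglia. We will treat this as a risk in rats.

Day 3 after the last dose will be provisional, because in mice DRG numbers can recover by then while spinal microglia remain scarce. On days 2 and 3, we will count Iba1-positive cells in dorsal horn and lumbar DRG, and paw skin macrophages with a rat-validated marker, against toxin-only controls. If only microglia fall, the schedule will stand. If peripheral counts dip, testing will follow their recovery, with later sampling as needed.

These counts will be repeated in all tested rats. They cannot establish normal macrophage function, and whether the timing alters behaviour is unknown.

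We will attribute a guarding difference to microglia only if they are depleted while DRG and skin counts are normal. If the losses overlap, we will report a combined effect.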